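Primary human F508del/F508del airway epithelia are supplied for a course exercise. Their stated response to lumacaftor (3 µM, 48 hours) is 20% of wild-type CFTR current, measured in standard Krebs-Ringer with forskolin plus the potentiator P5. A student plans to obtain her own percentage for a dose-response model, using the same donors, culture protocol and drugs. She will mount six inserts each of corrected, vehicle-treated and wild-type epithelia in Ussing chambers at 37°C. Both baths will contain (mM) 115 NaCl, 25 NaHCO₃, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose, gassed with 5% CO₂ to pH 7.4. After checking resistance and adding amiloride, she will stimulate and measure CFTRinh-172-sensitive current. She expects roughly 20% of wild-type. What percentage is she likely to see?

The 20% should carry over if the cells make the same amount of rescued CFTR and that protein works equally well in her chambers. Matching donors, culture and lumacaftor treatment takes care of the first condition. Rescued F508del is unstable at 37°C, but that is the normal assay temperature, and she is using the same stimulation. Amiloride removes the sodium channel current, while the resistance check and CFTRinh-172 subtraction guard against counting leak.

That leaves the bath. Its chloride, bicarbonate, divalent ions, glucose and pH are conventional, and symmetrical solutions support secretion because the cells load chloride through their basolateral transporters. However, standard Krebs-Ringer normally contains roughly 1 to 3 mM phosphate, and her recipe has none.

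Bicarbonate will hold the pH without it, but phosphate does more than buffer. Airway epithelia take it up through sodium-coupled transporters, including apical SLC34A2, and it feeds the ATP supply on which CFTR phosphorylation, gating and chloride loading depend. Internal stores should keep the cells working through a recording, but uptake from the bath stops as soon as they are mounted.

If both genotypes lost the same fraction of their current, this would cancel in the percentage. That is unsafe to assume. Stimulated wild-type epithelia have abundant CFTR and are partly limited by chloride supply, whereas corrected epithelia depend on a few unstable, poorly gating channels. I would therefore expect reduced channel activity to cost the corrected cells proportionally more. Subtracting the vehicle current would not restore that loss.

With this bath, she is likely to see less than 20%, perhaps 10 to 15% of wild-type, although that range is a rough expectation and cannot be calculated from the recipe. For a comparable value in her model, she should use the supplier's phosphate-containing Krebs-Ringer in both baths for all three groups.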